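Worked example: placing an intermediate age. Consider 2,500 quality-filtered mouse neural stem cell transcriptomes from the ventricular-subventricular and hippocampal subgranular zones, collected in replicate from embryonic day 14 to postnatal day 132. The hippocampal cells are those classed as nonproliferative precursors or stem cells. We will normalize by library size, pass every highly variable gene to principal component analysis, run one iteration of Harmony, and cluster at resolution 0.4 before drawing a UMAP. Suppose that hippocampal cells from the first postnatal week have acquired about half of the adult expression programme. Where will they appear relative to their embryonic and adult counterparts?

The position of these cells depends on which genes drive the leading principal components. Across a span from embryonic day 14 to adulthood, maturation should be a major source of variation. Cells that have acquired half of the adult programme should therefore have intermediate scores along that axis, unless something stronger displaces them.

One candidate is proliferation. Because every highly variable gene is retained, cell cycle genes could separate dividing young cells from quiescent adult cells and mimic a difference in identity. To change the answer, however, a substantial share of the hippocampal cells would need to be cycling, with that share differing by age. These cells were selected as nonproliferative, so strong S and G2/M signatures should be largely absent. Any cycling ventricular-subventricular cells may form their own group, but that is unlikely to reorder the hippocampal ages. Residual differences in depth of quiescence are part of the maturation being measured.

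A second candidate is overcorrection. Age and collection batch are likely to be linked, so Harmony could remove some real developmental variation. It would have to erase most of a broad embryonic-to-adult difference to destroy the ordering. A single iteration is a comparatively mild correction, more likely to shorten the separation than to abolish it.

The first-week hippocampal cells should therefore appear between their embryonic and adult counterparts, as a bridge or a neighbouring intermediate group, probably with some overlap with the closest ages. At resolution 0.4, they may receive their own cluster or share one with an adjacent stage. They need not lie at the geometric midpoint, because UMAP preserves local neighbourhoods much better than distances, but their placement should be recognisably transitional.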